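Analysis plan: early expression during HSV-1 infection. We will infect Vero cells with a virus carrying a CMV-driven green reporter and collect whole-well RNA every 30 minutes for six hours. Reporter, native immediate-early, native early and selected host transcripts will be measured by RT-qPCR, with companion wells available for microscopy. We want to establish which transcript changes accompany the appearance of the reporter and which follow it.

Rationale. Collection time cannot simply be treated as expression stage. After cold binding and warming to 37°C, reporter onset extends beyond three hours, and the central half of cells take about an hour to start. Half-hourly samples would pool cells on both sides of that event.

Infection. Virus will be bound for one hour at 4°C. For reporter timing, cultures will then be brought rapidly to 39°C and kept there. This is the most influential choice, and it narrows onset with little change in the median. We will use MOI 20, which at 37°C shortens the lag from first to median onset relative to MOI 5 but scarcely affects the central half. Serum starvation will be omitted because it adds no detectable synchrony at MOI 20 and 39°C.

Controls. Since heat can alter host responses, host transcripts will be compared with mock infections matched for time and temperature.

Pilot. The benefit is established for a CMV reporter in Vero cells at this dose. The CMV promoter is itself heat-responsive, so native immediate-early and early genes may not share the gain, and late expression shows no clear improvement. We will therefore image replicate wells every ten minutes at both 37°C and 39°C, at MOI 20, using a native-promoter reporter if available. For each well, we will report median onset, the interquartile range and the window containing nearly all onsets. These describe the spread and will not be used to assign a mechanism.

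Decision rules for native transcripts:

1. If nearly all infected cells light up within a 30-minute window at 37°C, we will collect at 37°C.
2. If that happens only at 39°C, we will stain native RNA in individual cells at both temperatures, because greater brightness alone can resemble tighter timing. We will adopt 39°C if transcription also starts more uniformly.
3. In every other case, we will space bulk samples beyond the measured window and resolve finer ordering with single-cell measurements.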